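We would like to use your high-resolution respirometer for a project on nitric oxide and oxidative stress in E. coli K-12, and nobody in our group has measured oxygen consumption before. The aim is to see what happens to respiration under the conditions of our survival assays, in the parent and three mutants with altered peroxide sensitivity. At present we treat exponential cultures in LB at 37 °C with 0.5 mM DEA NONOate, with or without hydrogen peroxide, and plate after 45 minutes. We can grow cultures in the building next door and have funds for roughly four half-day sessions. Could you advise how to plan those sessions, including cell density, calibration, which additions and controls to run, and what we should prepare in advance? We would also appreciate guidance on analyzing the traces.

Plan around cell-free controls, because NO from 0.5 mM DEA NONOate can consume much of a closed chamber's oxygen (about 200 µM), while catalase releases oxygen from peroxide.

1. Use the first session for setup. Calibrate at 37 °C with air-saturated LB and a dithionite zero, rinse thoroughly, and run each addition without cells. Starting near OD600 0.02, find a density giving 15 to 20 minutes of recording.
2. In the second, test the parent with vehicle, donor, peroxide and both, plus decomposed donor. Titrate donor upward from about 5 µM to find the lowest dose that stops respiration, probably far below 0.5 mM.
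3. Use the last two to compare strains with independent cultures, repeating the air calibration and parent each time. Prioritize three replicates of key conditions, since each run with washing takes roughly 45 minutes.

To match your survival assay, treat in flasks and measure aliquots early and at 45 minutes, plating in parallel. Dilution relieves reversible NO inhibition, so this measures lasting effects. If any mutant lacks catalase, also test its survival at one to five times that lowest dose, with peroxide that alone only stops growth. Blocking respiration promotes peroxide damage, but excess NO can also protect, so 0.5 mM may hide sensitization in that mutant.

Bring staggered cultures, one batch of LB, fresh peroxide, and donor in 10 mM NaOH on ice, since its half-life is about two minutes at 37 °C and neutral pH.

For analysis, subtract matched blanks, normalize to OD, and report percent inhibition and recovery time. Compare at similar oxygen concentrations, because NO inhibits more strongly at low oxygen, and treat slopes with peroxide as net oxygen change.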